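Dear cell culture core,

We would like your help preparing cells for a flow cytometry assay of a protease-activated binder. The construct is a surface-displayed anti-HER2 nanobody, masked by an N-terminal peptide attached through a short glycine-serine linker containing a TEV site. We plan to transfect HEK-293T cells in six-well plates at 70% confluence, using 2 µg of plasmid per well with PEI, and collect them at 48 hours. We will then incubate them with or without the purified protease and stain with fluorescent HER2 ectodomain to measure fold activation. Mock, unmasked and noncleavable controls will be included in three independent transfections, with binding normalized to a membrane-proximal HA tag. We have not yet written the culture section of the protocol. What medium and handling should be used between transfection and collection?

The construct will sit on the cell surface for much of those 48 hours, so my first concern is whether anything in the culture could remove the mask before you add protease. That would raise binding in the untreated sample and shrink the fold activation. Serum contains proteases, but it also carries abundant inhibitors, and a short glycine-serine linker with a TEV site is a poor target for them. I would not expect serum or HEK-293T cells to supply TEV-like activity. Going serum free would therefore probably gain little, while risking weaker expression and more dying cells releasing their own proteases.

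I also wonder about the modest amount of HER2 these cells make themselves, which could occupy some nanobody. A transiently expressed construct should greatly outnumber it, and your unmasked control will show whether there is a useful staining range. Differences in transfection efficiency are covered by HA normalization and the independent repeats.

The step I would not leave to routine is collection. Unless told otherwise, we would lift adherent cells with trypsin, and here that means exposing both arms of a protease assay to a protease. The TEV recognition sequence has no lysine or arginine, but the nanobody does, and the mask or stalk may too. A cut near the mask could activate the binder early. A cut farther down could remove the nanobody while leaving the membrane-proximal HA tag behind, so normalization would count a stump as an intact binder. Your noncleavable control might reveal some of this damage, but could not undo it. I cannot tell how susceptible your sequence is, but these cells detach so easily that there is no reason to take the chance. Accutase and TrypLE are also proteases, so they would not remove the risk.

I would use ordinary high-glucose DMEM with glutamine and 10% fetal bovine serum at 37°C in 5% CO2, with a gentle change to fresh warm medium the morning after transfection. I am fairly confident that nothing special is needed during growth. At 48 hours, rinse with calcium- and magnesium-free PBS, lift the cells in PBS with 2 mM EDTA, and wash them into your cleavage buffer before splitting each suspension for treatment. Please write “no enzymatic detachment” explicitly in the protocol.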